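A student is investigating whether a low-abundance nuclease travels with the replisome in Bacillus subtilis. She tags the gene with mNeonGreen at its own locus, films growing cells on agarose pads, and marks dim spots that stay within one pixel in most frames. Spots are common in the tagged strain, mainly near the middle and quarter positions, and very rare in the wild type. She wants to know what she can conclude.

**1. Does the comparison with wild type establish binding?**

No, it controls only for autofluorescence and noise. Unfused fluorophore can give apparently immobile spots in about 30% of cells when untagged cells give under 1%. Position adds little, because the chance of landing in the scoring windows is their combined length divided by nucleoid length, which is often large.

**2. Which comparison should she make?**

She should delete the nuclease coding sequence from the fusion, retain its transcription and translation signals, and compare brightness and growth. Only a reproducible excess over this strain counts, and a few percentage points is unconvincing. Findings vary between laboratories and may not transfer to Bacillus, so she must measure her own background.

**3. How should she interpret the outcome?**

Fork association also requires more spots than in non-replicating cells, such as washed stationary-phase cells confirmed not to grow. Tagged replisome subunits of known stoichiometry reveal how few copies she can detect. Without an excess, she reports no binding at that limit, leaving fewer copies or brief visits possible.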